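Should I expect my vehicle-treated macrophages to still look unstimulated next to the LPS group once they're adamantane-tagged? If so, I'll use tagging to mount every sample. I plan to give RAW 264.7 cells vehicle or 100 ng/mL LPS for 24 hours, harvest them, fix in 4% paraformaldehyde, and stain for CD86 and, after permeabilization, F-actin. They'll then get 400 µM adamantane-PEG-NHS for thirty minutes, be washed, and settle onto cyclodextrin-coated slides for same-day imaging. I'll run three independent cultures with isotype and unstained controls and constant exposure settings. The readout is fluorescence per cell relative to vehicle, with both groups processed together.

By the time these macrophages meet adamantane-PEG-NHS, they will have been fixed, permeabilized and stained. Concern about surface tagging comes from its use on living cells, where modified membrane proteins, trace endotoxin or attachment to a new substrate can trigger signaling. Raising CD86 or rebuilding actin requires working metabolism, and after 4% paraformaldehyde and detergent that is gone. Neither the tag nor the cyclodextrin slide can activate the vehicle group.

Could the chemistry imitate activation in the image? The NHS ester will acylate available amines, including some on bound antibodies, but epitope recognition has already happened, so masking is of little concern. Adamantane and PEG add no visible fluorescence. Thirty more minutes and a wash may remove a little stain, particularly phalloidin if that is the actin probe, but both groups are processed together and imaged that day. A proportional loss cancels when the result is expressed relative to vehicle, and the isotype and unstained controls show the background.

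Does the capture method itself rely on anything that fixation removes? It needs amines to carry the tag, and formaldehyde consumes some. Fixation does not exhaust them, however, and permeabilized, antibody-stained cells offer many sites. Adamantane binds cyclodextrin passively, with no help from a living cell. Poor retention would also be obvious as a sparse slide.

Might capture favor one group? LPS-treated cells tend to be larger and could carry more tag, but the readout is per cell, so different numbers retained do not in themselves shift it. Bias would require selection by brightness within a group, which is unlikely to be strong when attachment uses many bonds on proteins generally. Harvesting will round the cells and may alter their actin, but that precedes tagging, applies to both groups, and would be there with any mounting of a suspension.

Yes, the vehicle cells should look as unstimulated beside the LPS group as they were at fixation. Use tagging to mount every sample, with the three cultures and controls you have planned.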